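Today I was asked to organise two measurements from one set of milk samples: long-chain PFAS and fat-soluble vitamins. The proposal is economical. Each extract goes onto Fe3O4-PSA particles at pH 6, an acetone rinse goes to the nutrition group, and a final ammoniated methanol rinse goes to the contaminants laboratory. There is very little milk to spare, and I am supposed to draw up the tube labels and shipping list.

What catches my eye is that acetone touches the loaded particles before the ammonia does. That order would make sense on a weak anion-exchange cartridge. With this coated magnetite, though, half a minute in acetone is itself an elution, and the nutrition group would probably receive most of the PFAS. The contaminants laboratory would be testing the residue and might report a misleading absence.

So I will label the acetone for PFAS and pack it in polypropylene, keeping fluoropolymers out of the caps too. Fat-soluble compounds probably come off in the same liquid, which means this scheme is unlikely to separate the two classes. The vitamins need their own portion of milk or a share of the acetone. If neither is available, I must ask which measurement matters more.

I cannot point to direct evidence on vitamin recovery or on what ammonia releases afterwards. Before using real samples, I will run blanks and spiked controls and assay all the fractions, putting the labelled standards in after elution so they cannot disguise where material went.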